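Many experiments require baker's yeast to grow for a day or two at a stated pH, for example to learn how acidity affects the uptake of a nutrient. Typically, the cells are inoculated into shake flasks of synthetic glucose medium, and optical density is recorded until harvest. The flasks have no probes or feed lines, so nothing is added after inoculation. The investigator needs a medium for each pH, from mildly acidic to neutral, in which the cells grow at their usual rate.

Setting the initial pH is insufficient, because ammonium consumption drives ordinary medium to around pH 3.5. Substituting urea entirely pushes pH upward and can slow growth markedly. Strong buffering also has a cost, since even about 35 mM citrate-phosphate causes a long lag at pH 7.

The remedy is to let two nitrogen sources offset each other. Per liter, combine **2.5 g ammonium sulfate and 2.5 g urea** with 20 g glucose, drop-out supplement and 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate. A dilute buffer then suffices.

| pH | Na₂HPO₄ (mM) | Citric acid (mM) |
|---|---|---|
| 4.6 | 9.4 | 5.3 |
| 5.6 | 11.6 | 4.2 |
| 7.0 | 16.5 | 1.8 |

Adjust the complete medium with either buffer component and sterilize by filtration, because heat decomposes urea. Expect normal growth and a fall of up to half a pH unit over two days.

Few strains have been examined, so first compare lag, growth rate and final density with those in ordinary medium. Measure supernatant pH at the start, midpoint and end.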